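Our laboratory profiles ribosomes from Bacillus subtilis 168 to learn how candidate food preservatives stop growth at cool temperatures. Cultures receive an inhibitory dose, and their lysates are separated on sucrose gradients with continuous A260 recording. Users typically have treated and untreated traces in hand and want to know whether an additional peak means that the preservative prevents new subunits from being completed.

1. Determine MICs and generation time at your growth temperature, because these set dose and sampling.

2. Include solvent, chloramphenicol and vancomycin at every harvest. Do not presume vancomycin will stay clean. In cold-grown E. coli, a generation's exposure can add a particle near 40S, where 50S precursors run. The evidence is narrow, so check whether Bacillus behaves similarly.

3. Add [14C]-uridine at dosing and sample at 1%, 15% and 100% of a generation. This matters most, because a lone late trace cannot distinguish stalled assembly from damage.

4. Monitor turbidity and RNA leakage, since lysis may create such particles. Use earlier harvests if cells lyse or vancomycin adds a peak.

5. Test for immature rRNA and assembly factors against matching solvent fractions, because missing proteins alone could mean breakdown.

6. Wash treated and solvent cultures, then chase with 1000-fold excess unlabeled uridine. Productive precursors transfer their label into mature particles.

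7. Confirm that cellular and cell-free translation and ribosomal protein production persist above the MIC, because protein shortage disrupts assembly indirectly.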